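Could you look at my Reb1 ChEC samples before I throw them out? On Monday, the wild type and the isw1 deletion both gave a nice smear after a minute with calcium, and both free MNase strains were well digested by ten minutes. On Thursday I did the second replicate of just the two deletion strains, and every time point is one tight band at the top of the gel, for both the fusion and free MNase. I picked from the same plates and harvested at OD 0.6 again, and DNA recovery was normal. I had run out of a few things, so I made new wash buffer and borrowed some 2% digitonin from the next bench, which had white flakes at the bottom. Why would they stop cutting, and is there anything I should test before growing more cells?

My best bet is the digitonin. The flakes suggest it had precipitated, leaving too little dissolved to let calcium into the cells. Next is the new wash buffer, where excess EGTA or EDTA-containing protease inhibitors would soak up calcium. Both strains cut on Monday, so they're probably fine.

- Heat the digitonin briefly at 95°C until clear, or make it fresh. Use 0.1% for five minutes at 30°C.
- Check your recipe, typically 0.1 mM EGTA, EDTA-free inhibitors and 2 mM final calcium.
- Split one small free MNase culture four ways, crossing borrowed or fresh digitonin with Thursday's or remade buffer. Digest for ten minutes and see which replacement restores the smear. If none does, replace the calcium stock.

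Thursday's samples can go, since purified DNA can't be rescued. Include wild type in the repeat.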